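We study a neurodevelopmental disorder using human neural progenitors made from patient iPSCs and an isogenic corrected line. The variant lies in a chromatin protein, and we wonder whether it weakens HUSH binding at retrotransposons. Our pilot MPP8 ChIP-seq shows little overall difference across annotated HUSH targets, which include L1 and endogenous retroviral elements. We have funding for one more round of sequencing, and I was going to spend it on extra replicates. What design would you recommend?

Spend the money first on profiling TASOR in both lines. TASOR is the defining HUSH subunit, whereas MPP8 also associates with KRAB zinc finger–TRIM28 complexes. At TRIM28-bound retroviral elements, independent MPP8 binding can grow while HUSH declines. Averaged with losses at L1, that could produce your flat result, and more MPP8 replicates would only make the same average more precise.

1. Tag endogenous TASOR identically in the patient and corrected iPSCs, since the antibodies are problematic, and differentiate them in parallel.

2. Perform replicated, spike-in ChIP-seq for TASOR and MPP8 in both sets of progenitors. Map TRIM28 and H3K9me3 in this cell type too.

3. In corrected cells, distinguish peaks occupied by both subunits from peaks with MPP8 alone. Do not require H3K9me3 for a HUSH target, because TASOR can bind without it.

4. Break those groups down by TRIM28 co-occupancy, H3K9me3 and repeat family, with L1 and LTR elements kept apart.

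5. Work out log2(patient/corrected) from normalized signal for each subunit in each group. Base your HUSH conclusion on TASOR. A negative TASOR value with a positive MPP8 value means loss of HUSH with extra independent MPP8.

6. Examine the MPP8-only peaks. Gains at those bound by TRIM28 suggest that the variant also affects MPP8 outside HUSH.

7. Check subunit abundance by immunoblot and assembly by co-immunoprecipitation. If both are intact while TASOR binding drops, a targeting defect is likely. Blot for L1 ORF1 protein as a functional check.

The evidence for this divergence comes from mouse embryonic stem cells, so its presence and size in human progenitors are uncertain. Your paired profiles will test it. Where TRIM28 is absent and the subunits track each other, you can use MPP8 in later work. For now, describe the pilot as MPP8 binding and leave HUSH occupancy at TRIM28-bound sites open.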